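Two alanines, replacing the basic residues where a protease cuts, can leave a mouse protein abundant, correctly located and properly paired. The mice may nevertheless resemble animals lacking it altogether. Its structure is possibly damaged, or some necessary cleavage may be blocked too completely.

More generally, a component can satisfy every test of its presence and still fail when put to work.

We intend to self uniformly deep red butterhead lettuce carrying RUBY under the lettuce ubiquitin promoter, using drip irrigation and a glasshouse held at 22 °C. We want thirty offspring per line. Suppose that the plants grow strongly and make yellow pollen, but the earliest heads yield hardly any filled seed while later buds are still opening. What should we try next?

It is tempting to exclude from suspicion whatever looks normal. Yet looking normal demands less than functioning, so inspection acquits too readily. Yellow pollen offers the same weak assurance as the well-placed mouse protein. Trusting it, we would adjust water and temperature while the remaining flowers went to waste.

Deep red lettuce of this kind sets only around 0–50 selfed seeds. The fault appears to be male sterility, since the plants can set seed with wild-type pollen. Wipe that pollen onto their stigmas immediately, tag the heads and gather them about two weeks later, expecting tens of seeds per line. Next time, stagger wild-type sowings so that crossing starts with the first flower, or use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.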